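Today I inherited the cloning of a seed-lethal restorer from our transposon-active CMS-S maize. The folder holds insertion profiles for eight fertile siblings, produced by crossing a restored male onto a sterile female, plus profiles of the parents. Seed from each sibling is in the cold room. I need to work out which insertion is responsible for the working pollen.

Ordinarily I would demand an insertion in all eight, but one sibling with a fresh restorer would then eliminate the true gene. That is plausible, since many loci can mutate to restore pollen and only restored grains sire kernels. I will accept seven of eight from the beginning, adjusting as I learn how common exceptions are. Any PCR-confirmed noncarrier's line gets crossed to a known heterozygote, using fertile plants. Normal kernels mean another restorer, so my candidate survives. About half defective kernels mean allelism, and only then does the absence count against it.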